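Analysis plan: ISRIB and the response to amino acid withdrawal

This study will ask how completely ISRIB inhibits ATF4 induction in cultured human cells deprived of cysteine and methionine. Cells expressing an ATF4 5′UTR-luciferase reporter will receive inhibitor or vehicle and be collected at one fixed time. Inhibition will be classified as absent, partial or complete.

The primary outcome will be endogenous ATF4, measured by immunoblot in the study cells at the chosen collection time. Luminescence alone risks misclassification: in HEK293T cells under this deprivation, 200 nM ISRIB inhibits the reporter's modest induction completely and the protein's only partially. Agreement will not be presumed for other lines, doses or constructs. Nor will ER stress validation be accepted as a substitute, because ISRIB blocks both readouts there.

Fed, deprived and tunicamycin-treated (2 µg/ml) cultures will be run in triplicate, with and without 200 nM ISRIB. A run will be interpreted only if deprivation clearly induces ATF4 and ISRIB blocks the tunicamycin response, confirming drug activity.

Using loading-normalized band intensities, the fraction of induction remaining will be calculated as (deprived with ISRIB − fed with ISRIB) / (deprived with vehicle − fed with vehicle).

Luciferase will be a secondary outcome, and any disagreement will be reported without assigning a cause. Wherever induced protein is reduced but persists, inhibition will be classified as partial, regardless of luminescence.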